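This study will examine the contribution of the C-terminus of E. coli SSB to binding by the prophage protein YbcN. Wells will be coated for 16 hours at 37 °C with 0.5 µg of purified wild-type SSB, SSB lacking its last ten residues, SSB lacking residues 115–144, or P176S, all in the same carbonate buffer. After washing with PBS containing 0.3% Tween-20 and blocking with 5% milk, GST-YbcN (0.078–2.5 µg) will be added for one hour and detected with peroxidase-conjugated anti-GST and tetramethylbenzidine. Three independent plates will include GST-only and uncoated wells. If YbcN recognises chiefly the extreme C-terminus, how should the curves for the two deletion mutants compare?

I start with what each deletion leaves behind. Removing the last ten residues takes away the acidic tip that most SSB partners recognise. Removing residues 115–144 shortens the disordered linker but keeps that tip, and both proteins retain the folded core that forms the tetramer.

Could unequal coating imitate lost binding? I would need a severalfold deficit to explain a nearly flat curve. Adsorption should depend largely on the shared core, and 0.5 µg for 16 hours is probably around or above the well's capacity. Losing an acidic tip is also unlikely to weaken adsorption at alkaline pH. I would therefore expect only modest coating differences, too small to reverse the comparison.

I also wonder whether the shorter linker could hold the tip too close to the plastic. Roughly thirty flexible residues remain, including the tip, so it should still be accessible.

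If YbcN chiefly recognises the extreme C-terminus, I expect SSB lacking its last ten residues to give a much lower, shallower curve, approaching the GST-only and uncoated backgrounds, perhaps with some residual binding at the highest doses. The 115–144 deletion should give a dose-dependent curve close to wild type. The planned assay should distinguish them.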